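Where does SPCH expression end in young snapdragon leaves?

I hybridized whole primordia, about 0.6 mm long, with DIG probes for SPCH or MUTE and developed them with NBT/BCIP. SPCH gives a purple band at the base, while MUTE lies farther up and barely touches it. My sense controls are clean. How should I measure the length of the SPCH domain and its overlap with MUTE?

Best answer: Remap both genes before measuring. NBT/BCIP can miss scattered SPCH cells above the strong basal band, making the domain look too short and the overlap too small. Keep your DIG probes on separate samples, but detect them with peroxidase and fluorescent tyramide amplification. Stain with 1% Calcofluor White in ClearSee for two days, then collect confocal stacks from base to tip. Record each positive epidermal cell's position as a fraction of primordium length, and compare the genes' ranges. Evidence for such missed cells is limited, so your boundary may hold, but purple staining cannot establish that.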